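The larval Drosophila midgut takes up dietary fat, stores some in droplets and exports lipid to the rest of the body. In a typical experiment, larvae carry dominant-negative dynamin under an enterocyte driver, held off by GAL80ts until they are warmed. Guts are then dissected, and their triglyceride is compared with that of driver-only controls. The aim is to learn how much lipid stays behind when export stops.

Stored lipid, L, follows dL/dt = uptake + synthesis − export − consumption. Blocking dynamin cuts export early, so L rises. If uptake later fails too, the rate can turn negative, and L peaks and falls. That mechanism is untested, but droplets do build within 3–6 hours and are strongly reduced by 24. A day's induction can therefore erase or reverse the apparent effect. Dissect about 6 hours after warming, alongside identically warmed controls. Because the timing rests on qualitative second-instar imaging, check it with a Nile red time course.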